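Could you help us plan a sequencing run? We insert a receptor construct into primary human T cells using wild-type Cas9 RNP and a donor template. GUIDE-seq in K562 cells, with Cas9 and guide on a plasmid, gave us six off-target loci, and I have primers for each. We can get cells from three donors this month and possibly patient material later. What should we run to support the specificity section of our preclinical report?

Expand the panel before you book the run. Your six loci belong in it, but they may not include the ones most susceptible in T cells. Although plasmid delivery tends to produce more off-target activity, tag incorporation does not catch every break, and the order of susceptibility can shift between systems. Six clean amplicons are compatible with measurable editing at a seventh locus, and extra depth on the six will never reveal it.

**Design.** Submit the guide to a genome-wide homology tool such as COSMID. Begin by permitting up to three mismatches within the 19 bases adjoining the PAM. Merge the output with your hits and remove only duplicates, retaining candidates that were negative in K562. Plan on several dozen primer pairs, plus the target.

**Samples.** Split each donor's T cells into an edited arm and a mock arm. Treat the edited arm with exactly the enzyme, RNP amount and delivery you intend for manufacturing.

**Readout.** Deep-sequence all amplicons from both arms. Compare each locus with its own mock value, aiming to resolve indels near 0.1% where background permits. Require marginal findings to recur across donors, and check them in patient cells when those arrive.

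**Follow-up.** Where editing is confirmed, run high-fidelity Cas9 beside wild type and sequence those loci again. Measure target indels, receptor integration and viability before switching. Trimming the guide may fix only some loci.

**Write-up.** Explain how candidates were chosen, how many each enzyme was tested against, and the lowest frequency you could detect. Acknowledge that both lists together can still omit sites, and that large deletions and rearrangements need other assays.

Support for this precaution is narrow, so I cannot give you the odds of finding anything. The loci nominated only by software will answer that for your guide.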